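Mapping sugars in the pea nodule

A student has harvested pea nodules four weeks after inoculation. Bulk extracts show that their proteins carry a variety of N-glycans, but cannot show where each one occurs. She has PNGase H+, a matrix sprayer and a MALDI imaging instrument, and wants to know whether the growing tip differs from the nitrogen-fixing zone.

A glycan image depends on glycoproteins staying in place and accessible to the enzyme. Fresh-frozen plant sections can yield no glycans, probably because proteins wash away or their glycans remain hidden. Therefore, fix the nodules in 10% formalin for 24 hours and embed them in paraffin. Dewax and rehydrate the sections, then steam them for 30 minutes in citraconic buffer near pH 3. Dry them without the customary water exchange, since PNGase H+ needs acidity. The evidence is thin and laboratories report mixed results, so test one section first.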